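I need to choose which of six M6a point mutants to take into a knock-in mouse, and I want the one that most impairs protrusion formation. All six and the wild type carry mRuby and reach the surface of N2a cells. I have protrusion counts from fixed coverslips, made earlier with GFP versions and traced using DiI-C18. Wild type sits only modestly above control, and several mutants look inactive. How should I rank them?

Remeasure before committing to a mouse. DiI can fail to fill the narrow tubules that M6a produces, so your wild-type value may be too low, and a mutant that still makes tubules could look inactive. Normalizing to wild type will not repair an error that varies with each construct's tubules.

Use the mRuby signal for tracing, and set the baseline with an mRuby-tagged surface membrane protein that does not tubulate. NBD-C6-sphingomyelin can provide a common outline with better tip labeling, provided it agrees with the tag.

Next, compare mRuby counts and lengths in living and fixed cells for each construct, including the control. Fixation can itself remove or shorten protrusions, so run the ranking live if either measure declines.

Score protrusions longer than 5 µm in roughly 30 cells per construct, repeat across transfections, and favor mutants that stay near baseline.

Nobody has established how large the DiI undercount is. You can estimate yours from the older coverslips by dividing DiI counts by GFP counts, and DiI lengths by GFP lengths for the same tubules.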